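Arachidonic acid, stirred into the food of lipid-deficient worms just before plating, can fail to prevent their developmental arrest. Its methyl ester works at the same dose, possibly because it crosses membranes better. What I take from this reading is that "no effect" says little about a molecule until I know that it arrived.

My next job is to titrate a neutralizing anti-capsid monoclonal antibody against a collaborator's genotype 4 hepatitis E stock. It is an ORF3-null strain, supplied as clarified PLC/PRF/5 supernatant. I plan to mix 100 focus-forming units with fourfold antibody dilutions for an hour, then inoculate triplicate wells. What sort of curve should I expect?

I would be judging potency while taking arrival for granted. Wherever a lipid layer lies in the way, an active agent can look inert. My antibody is in the position of the free acid, and the layer would be the host membrane around the capsid. I could get a flat or scattered curve, and wrongly decide that the antibody misses genotype 4. Unlike the worm people, I have no more penetrating form to order, so the membrane would have to go.

I'd like to think that deleting ORF3 has seen to that, since the protein normally drives envelopment. But PLC/PRF/5 cells release the genotype 3c mutant at close to wild-type RNA levels, with its envelope on. I suspect the same of this stock, without knowing.

So I'll strip half as I would wild type, in 1% sodium deoxycholate for 2 hours at 37°C, followed by 50 kDa ultrafiltration, and mock-treat the rest. After retitrating, I'll run known positive and negative sera on both. If the stock is shielded, only the stripped half should give a proper curve, and that is the half I'll use.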